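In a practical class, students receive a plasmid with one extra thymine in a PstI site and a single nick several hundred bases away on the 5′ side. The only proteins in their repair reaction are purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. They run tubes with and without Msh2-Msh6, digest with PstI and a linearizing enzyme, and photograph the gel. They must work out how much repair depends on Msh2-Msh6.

**How do the fragments arise?**

Excision and resynthesis restore the site, letting PstI cut both strands.

**Could unrepaired molecules give the same fragments here?**

That happens when Mlh1-Pms1 nicks near the extra thymine and PstI nicks the opposite strand, and detecting it requires a polymerase-free control. These reactions contain no Mlh1-Pms1, and the starting nick is distant, so that route is absent.

**What should the students calculate?**

They should find 100 × fragments / (fragments + full-length linear DNA) and subtract the value without Msh2-Msh6 as usual. Polymerase ε does not displace strands, so displacement cannot inflate that blank.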